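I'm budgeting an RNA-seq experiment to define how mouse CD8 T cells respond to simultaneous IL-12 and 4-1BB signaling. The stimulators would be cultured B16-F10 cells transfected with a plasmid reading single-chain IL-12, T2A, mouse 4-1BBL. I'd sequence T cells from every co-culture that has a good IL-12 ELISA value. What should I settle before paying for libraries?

Change the plasmid first. In cultured B16-F10 cells, your gene order leaves almost no detectable surface 4-1BBL despite good IL-12 output, so you risk labeling a cytokine response as a combined one.

Rebuild it as 4-1BBL without its stop codon, T2A, then IL-12 with its signal peptide. This recovers roughly the ligand-positive fraction that separate plasmids give, though activity in spleen-cell co-culture stays lower, so include a separate-plasmid arm. Stain intact stimulators for the ligand, run the ELISA, and make libraries only from cultures with both products confirmed.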